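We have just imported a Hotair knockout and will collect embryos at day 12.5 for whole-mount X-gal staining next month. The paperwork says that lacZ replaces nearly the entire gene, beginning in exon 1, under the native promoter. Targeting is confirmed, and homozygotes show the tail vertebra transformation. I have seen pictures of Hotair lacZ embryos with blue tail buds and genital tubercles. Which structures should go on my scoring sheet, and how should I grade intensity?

Put "no specific staining" at the top of the sheet, because little or none is what I expect. Your design matches the near-complete Hotair replacement, which alters the vertebrae but does not report expression, even with its promoter intact. The pattern you remember belongs to a smaller replacement starting in exon 2. A surer null can be a worse reporter, though direct evidence for this is limited to Hotair.

First, map your breakpoints and check which allele each picture shows, since a single paper can include several.

Next, postpone the intensity scale and run a pilot. Stain about five heterozygotes at day 12.5 for up to 24 hours, together with wild-type littermates and embryos from a proven lacZ line. In parallel, probe wild types of the same stage for Hotair RNA.

If the control turns blue and the RNA is detectable while your heterozygotes stay blank, suspect the allele and stop adjusting the stain. Make your expression figure by in situ hybridization or with the exon 2 line, and use the imported mice for skeletal work.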